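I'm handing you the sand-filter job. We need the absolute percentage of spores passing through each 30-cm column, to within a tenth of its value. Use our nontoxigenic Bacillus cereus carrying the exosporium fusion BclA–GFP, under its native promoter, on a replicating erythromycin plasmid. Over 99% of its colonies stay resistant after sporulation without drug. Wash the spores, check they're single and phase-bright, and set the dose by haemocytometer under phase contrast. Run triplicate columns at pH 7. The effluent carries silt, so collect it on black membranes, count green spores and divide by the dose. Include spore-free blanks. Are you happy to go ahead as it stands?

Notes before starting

The result is a ratio, and I have ten percent to spend on all its errors. Plasmid loss is the obvious worry without erythromycin, but over 99% of colonies stay resistant, so that costs very little. Clumping would distort both filtration and counting, and the check for single spores covers it. Germination should be slight in nutrient-free water at pH 7. Fluorescent silt could add false spores, which the blanks will reveal.

The blanks can't reveal spores I fail to see, though. My denominator is every phase-bright spore in a clean chamber, while my numerator is only those green enough to spot on a silty membrane. Dividing one by the other assumes that practically every spore is detectably green. Does the resistance figure establish that? It shows that the spore inherited the plasmid. BclA–GFP is made in the mother cell and assembled on the outside, so brightness depends on that cell's plasmid copies, expression and assembly, and on the exosporium surviving the washes. A resistant, phase-bright spore could easily be dim, and silt could bury even a bright one.

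If I detected only 80%, a true passage of 10% would read as 8%, twice the permitted error. All three columns would agree nicely because they share the bias. I don't know that the shortfall is that large, but nothing planned would tell me. Sand might also strip some exosporium, although gentle flow seems less threatening than the centrifuging and resuspension beforehand.

So I won't run it quite as written. I'll spike a haemocytometer-counted portion of the same washed batch into spore-free column effluent, collect it on black membranes at matching silt load, and count about a thousand green spores with identical settings. That recovery will correct the dose. If many prove dark, I'll prepare a better batch first, since spores with damaged exosporia may also stick differently. I'm fairly confident this removes the main threat to the absolute figure.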